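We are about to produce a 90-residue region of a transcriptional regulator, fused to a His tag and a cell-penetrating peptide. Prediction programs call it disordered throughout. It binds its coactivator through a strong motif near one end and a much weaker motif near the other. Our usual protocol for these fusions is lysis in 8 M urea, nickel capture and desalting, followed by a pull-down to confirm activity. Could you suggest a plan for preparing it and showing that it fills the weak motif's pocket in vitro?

The most important change is to leave out the urea. A disorder prediction does not exclude local structure that lines up the two motifs, and that structure may stay lost after desalting. Your pull-down could still look good because the strong motif binds by itself. Overall affinity may slip only a little while competition at the pocket weakens by an order of magnitude or more.

First, break the cells cold with lysozyme in 50 mM phosphate at pH 8, 300 mM NaCl and 10 mM imidazole. Wash the resin at 20 mM imidazole and elute at 250 mM. Avoid denaturants and heat at every stage, including storage. Prepare a weak-motif deletion and an inactive-anchor mutant in parallel.

Second, replace the pull-down with an equilibrium measurement in solution, since washing magnifies differences in dissociation rate.

Third, follow displacement of a pocket-specific probe by fluorescence polarization. Measure its Kd against every coactivator batch. For a Kd near 10 µM, start with 1 µM probe and 4 µM coactivator.

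Fourth, titrate each fusion and fit its competition constant, Kc. Let P, L and C be total coactivator, probe and fusion, and let B be bound probe. Free coactivator is R = Kd × B/(L − B), bound fusion is X = P − B − R, and Kc = R × (C − X)/X.

Fifth, compare the numbers. Cooperating motifs give a Kc close to the overall dissociation constant and clearly tighter binding than the deletion. A much higher Kc suggests that the anchor is working largely alone. A simple shortage of active protein would weaken everything similarly.

If urea proves unavoidable, compare that product with a small native batch in competition, and confirm its intact mass to exclude a missing end. The evidence rests on one protein pair, with the structure only inferred, so your effect may differ. Any refolding by cellular chaperones cannot help your in vitro assay.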